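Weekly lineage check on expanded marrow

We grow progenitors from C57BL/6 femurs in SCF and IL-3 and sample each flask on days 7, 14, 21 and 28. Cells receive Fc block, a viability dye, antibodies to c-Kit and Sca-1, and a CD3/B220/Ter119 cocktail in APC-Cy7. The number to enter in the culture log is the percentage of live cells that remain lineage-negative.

Most people would gate on a fluorescence-minus-one (FMO) tube. However, these cultures accumulate mast cells, which bind antibodies nonspecifically and form a broad, dim population that an FMO gate calls lineage-positive.

1. At each harvest, prepare the full panel with lineage antibodies replaced by controls matched for isotype, fluorochrome and concentration. This reveals the binding.
2. Add heparin alongside Fc block in every tube, because it suppresses the binding.
3. Gate above the isotype tube's dim population, so that background counts as negative.
4. Check that fresh marrow positives clear the gate, since supporting evidence is only qualitative.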